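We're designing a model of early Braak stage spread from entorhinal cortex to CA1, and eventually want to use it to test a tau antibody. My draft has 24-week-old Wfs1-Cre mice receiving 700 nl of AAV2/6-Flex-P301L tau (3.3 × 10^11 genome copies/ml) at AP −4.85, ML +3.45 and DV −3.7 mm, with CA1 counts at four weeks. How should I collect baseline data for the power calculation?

Change the depth to DV −3.3 before estimating anything. At −3.7, tau reaches the dentate gyrus in spite of Wfs1-Cre, and CA1 labeling drops, so you would be powering the wrong model. The shallower injection gives robust CA1 labeling and mostly bypasses the dentate, although the subiculum, cortex and thalamus also get tau.

First, confirm this in your hands with a few mice per depth, keeping your dose and adding a reporter. Stain for HT7, Wfs1 and reelin at week four.

Second, perform human MAPT in situ hybridization. Cre-expressing CA1 cells can make tau from stray virus, which would be miscounted as spread. Look for clear entorhinal signal and mRNA in only about five percent of tau-positive CA1 cells.

Third, follow up unexpected dentate tau. If the source neurons express Wfs1, check whether the needle went too deep. If they lack it, suspend injections and test driver and vector specificity.

Once you see CA1 labeling with little dentate tau and little CA1 mRNA, collect your baseline at −3.3 and use that variance to size the antibody groups.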